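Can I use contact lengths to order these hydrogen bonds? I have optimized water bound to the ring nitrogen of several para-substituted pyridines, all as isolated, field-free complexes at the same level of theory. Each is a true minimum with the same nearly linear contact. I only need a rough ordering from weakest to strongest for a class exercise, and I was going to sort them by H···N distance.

Yes, sort them by distance, with the longest contact as the weakest and the shortest as the strongest. You have one donor, closely related acceptors and a common binding geometry, which is where the familiar relation between length and strength works well. The para substituents are also too remote to crowd the contact.

That reading becomes unreliable when an external electric field is being varied along the bond. The field can polarize the partners and increase their binding while the separation scarcely changes. In that case, you would report binding energies against monomers optimized in the matching field, with the donor's red shift as support. Your complexes are field-free, so that complication does not arise and your existing geometries are enough.

Measure from the donated hydrogen to the ring nitrogen in each output, put the values in a table, and label the order as a qualitative ranking based on geometry. Treat nearly identical distances as ties, since tiny differences can depend on convergence settings and the level of theory.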